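Mating plasmids from E. coli into Fusobacterium animalis is inefficient: with a replicating plasmid, untreated cells yield only 10^-8 to 10^-7 transconjugants per recipient. Heat-shocking the recipient helps in some other bacteria, but 15 minutes at 42°C gives no significant gain in F. animalis. A brief ethanol exposure raises transconjugants per recipient about fourfold.

Grow a diaminopimelic acid (DAP) auxotrophic donor carrying your oriT shuttle plasmid for 9 hours in LB with DAP. Grow the recipient anaerobically for 6 hours in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione. Keep both cultures at 37°C, harvest at 3,500 × g for 5 minutes, and wash in growth medium.

Expose the recipient to 12% (vol/vol) ethanol for 15 minutes, then wash it. Mix it with the donor in 1 mL of the supplemented broth, pellet at 1,500 × g for 5 minutes, and spot on Columbia agar with the same supplements and 300 µM DAP. Mate anaerobically for 18–20 hours, then select without DAP, using 5 µg/mL thiamphenicol for a plasmid conferring that resistance.

Efficiency remains low even after treatment. Expected yield is frequency times recipient number, so divide the colonies you need by the untreated frequency for a first estimate of how many cells to use.

Ethanol may ease DNA transfer by altering membrane permeability. It could also raise the per-recipient figure by killing recipients, without adding colonies. For a different strain or a disappointing yield, split replicate cultures into equal ethanol and mock portions, mate each, and count total transconjugants. Keep ethanol when that total rises, and otherwise lower the dose or drop it, a rule that holds whatever the mechanism.

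The ethanol and heat results apply to strain 7_1 with an MFDpir donor and the shuttle plasmid pDK015, while the low baseline holds across several isolates. For other strains, F. nucleatum or pooled libraries, treat the ethanol recipe as a starting point with an untested benefit. Do not apply the baseline frequency to non-replicating integration plasmids, which must also recombine and can yield nothing. A Δmrr donor expressing Fusobacterium methyltransferases is a workable route for those, though that rests on a few colonies, and whether ethanol adds anything there is unknown.

By default, skip the heat shock, treat the recipient with 12% ethanol for 15 minutes, wash it before mixing, and plan cell numbers for a rare event.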